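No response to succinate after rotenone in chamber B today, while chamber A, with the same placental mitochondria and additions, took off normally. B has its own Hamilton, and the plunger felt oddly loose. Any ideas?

My bet is that B's Hamilton never delivered the succinate. A loose plunger suggests a worn seal or the wrong plunger for that barrel, so it may draw air or let liquid slip backwards. Chamber A largely clears your mitochondria and stocks.

The quickest test, if the run is still going, is to inject 10 mM succinate into B with A's syringe, well rinsed. If respiration takes off, you have your answer. Otherwise, draw water into the suspect syringe and dispense it onto a balance, where 20 µL should weigh 20 mg. Look for air in the barrel or liquid behind the plunger, and check whether plungers were swapped during washing. Replace the syringe if it still underdelivers with its own plunger. If the needle is blocked, use a cleaning wire, as forcing it can crack the barrel.

If succinate definitely went in, the next suspect is inhibitor carryover in B, particularly antimycin A or malonate. Normal NADH-linked respiration before rotenone would rule out antimycin, but not malonate. Wash the chamber and stopper with water, at least three times with 70% ethanol, then soak in absolute ethanol for 15 minutes or more and rinse well.

If B showed little respiration from the start, it may have missed its mitochondria or ADP, especially if those went through the same syringe. Check too that it was stirring and hadn't run out of oxygen. Adding 2 mM ascorbate and 0.5 mM TMPD helps here, since a rise well above autoxidation shows that mitochondria are present and the sensor is responding.

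Exclude today's succinate rate from B, and treat anything else added with that syringe as suspect, including in recent runs. For the next attempt, use a syringe you've checked by weight and watch the liquid fill the barrel before injecting. If B fails again after washing, run samples in A while you test B with spare material.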